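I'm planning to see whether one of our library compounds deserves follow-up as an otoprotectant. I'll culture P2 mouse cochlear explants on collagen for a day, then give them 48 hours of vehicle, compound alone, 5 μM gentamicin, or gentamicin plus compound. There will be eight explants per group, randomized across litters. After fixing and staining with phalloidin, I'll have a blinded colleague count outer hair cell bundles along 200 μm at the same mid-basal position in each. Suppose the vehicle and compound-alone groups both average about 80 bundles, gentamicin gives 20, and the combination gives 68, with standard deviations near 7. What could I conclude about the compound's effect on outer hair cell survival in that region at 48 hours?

Eighty bundles in 200 μm works out to three rows of cells spaced about 7.5 μm apart, which is what I would expect of an intact epithelium. Gentamicin removes 60 of those, and the compound restores 48, or about 80% of the loss. With eight explants per group and standard deviations near 7, the standard error of that difference is about 3.5, so chance is not a serious explanation. The remaining shortfall of 12 also looks real, making the protection partial.

Could the sampling create such a gap? Gentamicin sensitivity rises steeply toward the base, but the counting position is fixed. Randomization covers differences between litters, and blinding covers generous scoring of doubtful bundles. Extra hair cells or a compressed epithelium could inflate counts, but the compound alone leaves density unchanged, and replacing that many cells with bundle-bearing ones in two days is implausible.

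What deserves more thought is that phalloidin counts bundles, while the question concerns cells. A compound that damaged bundles could hide surviving cells, but the compound-alone group shows no such loss, and that error would understate the rescue. Conversely, some gentamicin-treated cells might persist without bundles, which would overstate it. To erase the effect, though, most of the missing cells would have to be alive and bare after two days of continuous exposure. I think that unlikely, since aminoglycosides readily kill neonatal basal outer hair cells, and the same stain should show supporting-cell scars where they have gone.

The compound might block gentamicin entry or merely delay death, but either would still mean more cells alive at 48 hours. Those are matters for the follow-up.

I would conclude that the compound substantially improves outer hair cell survival in this mid-basal region at 48 hours, as measured by bundle counts, and deserves follow-up. My one check would be to look in the existing images for scars and missing cuticular plates at the gaps. I would be confident of the protection, and somewhat less sure of its exact size.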